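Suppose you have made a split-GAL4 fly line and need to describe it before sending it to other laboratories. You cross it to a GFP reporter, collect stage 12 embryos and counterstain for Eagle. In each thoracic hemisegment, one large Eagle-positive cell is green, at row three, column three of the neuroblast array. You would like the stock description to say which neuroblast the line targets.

Many of you would look at the map and write NB3-3. In the abdomen, that address would be right. But the thorax has five Eagle-positive neuroblasts on each side of a segment, where the abdomen has four if we include its NB6-4 glioblast. The extra one lives at that very address, and NB3-3 lives next door, further from the midline. Everyone using your stock could end up manipulating the wrong lineage.

So stain again, for GFP, Eagle, Engrailed and, above all, Msh. Ignore the two Engrailed-positive cells at the back. Of the three Eagle-positive neuroblasts left, only NB3-3 lacks Msh. Anterolateral to it is NB2-4, and immediately medial is the cell we provisionally call NB3-4. Now ask which is green. For further confirmation, Ems marks NB3-3, while Eyeless distinguishes NB3-4 from it.

This assignment has had little independent checking, so score several embryos and see how consistently you resolve the pair. Then put the markers in your stock description, since NB3-4 means different things on different maps.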